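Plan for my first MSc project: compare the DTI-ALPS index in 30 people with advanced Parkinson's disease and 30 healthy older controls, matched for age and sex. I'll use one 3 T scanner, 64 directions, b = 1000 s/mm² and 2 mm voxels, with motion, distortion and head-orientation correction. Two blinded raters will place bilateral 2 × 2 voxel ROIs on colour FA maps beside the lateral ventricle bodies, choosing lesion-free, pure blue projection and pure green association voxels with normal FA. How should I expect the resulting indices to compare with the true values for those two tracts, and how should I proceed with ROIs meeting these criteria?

Your index divides left-right diffusivity in the two ROIs by diffusivity along the other axis perpendicular to each tract. It represents those tracts only if their fibres are what the voxels contain. Motion and head tilt could distort it, but you correct for both. Blinding limits rater bias, and avoiding lesions and ventricular edges deals with most free-water contamination.

The likeliest way for careful measurements to mislead you lies in the colour criterion. Colour FA shows only the tensor's principal direction. A voxel dominated by superior-inferior fibres stays pure blue when a smaller population crosses at right angles, and the same holds for green. Normal FA doesn't exclude this, because normal values in this region already include crossings. Callosal and other fibres run left-right here, along exactly the axis in your numerator.

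For illustration, take fibres with axial and radial diffusivities of 1.5 and 0.4 µm²/ms, whose own index is 1. Adding a 15% left-right population raises the numerator to roughly 0.55 while leaving the denominator at 0.4. The index approaches 1.4 with no perivascular contribution, and the colour keeps its hue. Crossings along the denominator axes push the other way, so individual voxels can differ, but the anatomy favours net inflation.

This need not cancel between groups. If advanced Parkinson's disease depletes the crossing fibres, patients will show a lower index that looks like impaired glymphatic function. Matching and rater agreement would not reveal that.

Your 64 directions allow a crossing-fibre fit such as ball-and-sticks, although b = 1000 will miss some weak populations. Use your ROIs as candidates, fit that model, and report the conventional index alongside one restricted to voxels without a detectable second population. If few voxels survive, use the left-right fibre fraction as a covariate instead.

You should expect ROIs chosen by colour and FA alone to overestimate the tract-specific values, possibly by different amounts in the two groups, so screen them for crossings before interpreting any difference.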